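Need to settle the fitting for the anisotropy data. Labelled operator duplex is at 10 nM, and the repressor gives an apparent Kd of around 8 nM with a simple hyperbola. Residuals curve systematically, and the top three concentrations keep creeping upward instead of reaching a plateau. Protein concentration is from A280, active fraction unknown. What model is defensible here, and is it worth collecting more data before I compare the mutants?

Use the quadratic binding equation, and yes, collect more data before comparing mutants. With 10 nM DNA and an apparent Kd of 8 nM, much of the protein is bound, so the hyperbola's assumption that free equals total fails. Half saturation occurs at Kd plus half the DNA concentration, which puts the true Kd near 3 nM, or lower if some protein is inactive.

Fit fraction bound as [(P + D + Kd) − sqrt((P + D + Kd)² − 4PD)]/(2D), with D fixed, the free and bound anisotropies floating, and P expressed as the binding unit, such as dimer. The upward creep is a separate issue, most likely nonspecific binding. Titrate a scrambled duplex of the same length, and add a linear term if it shows the same rise. More salt or a little poly(dI-dC) should suppress it, though both can shift the apparent Kd. If the creep persists, spin the protein and check for aggregation or scatter with a protein-only blank. Don't just drop those points or add a Hill coefficient.

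I'd do two more experiments. First, titrate protein into 100 to 200 nM duplex, mostly unlabelled, where the breakpoint gives the active fraction for your assumed stoichiometry. Do this for every prep, since a half-dead mutant otherwise looks like a weaker binder. Second, repeat the binding curve at 1 nM DNA, or as low as your signal allows, with 12 to 16 twofold dilutions in three independent titrations. Use low-binding plates and 0.01% Tween 20, and read twice, 30 minutes apart, to confirm equilibrium. Check total intensity too, as a change on binding needs correcting for.

Then fit the 1 and 10 nM data globally with a shared Kd, and report confidence intervals. If the lower limit runs to zero, quote an upper bound, or raise the salt for all variants until the wild type is measurable.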